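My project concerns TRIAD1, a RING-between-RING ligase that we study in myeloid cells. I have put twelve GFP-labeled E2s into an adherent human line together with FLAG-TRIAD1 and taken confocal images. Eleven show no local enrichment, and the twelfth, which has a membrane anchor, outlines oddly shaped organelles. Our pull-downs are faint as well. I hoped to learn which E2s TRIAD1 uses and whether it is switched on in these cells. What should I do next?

Rebuild the assay so that both partners self-associate. A single ligase-E2 contact is short-lived, so it can leave GFP diffuse and fall apart during washing. Your eleven negatives remain candidates.

The approach comes from Parkin. With GFP or HA, Parkin needs its own ubiquitination activity to build up on depolarized mitochondria. With oligomeric Ash, or merely dimeric GST, even dead Parkin accumulates by binding phospho-ubiquitin. That multivalency can also capture E2s, and the assay extends to TRIAD1.

1. Fuse Ash to TRIAD1 and replace its catalytic cysteine with alanine to prevent ubiquitin transfer. Coexpress it with each E2 fused to tetrameric Azami-Green. This pairing matters most, since neighboring contacts keep the assembly together whenever one lets go.
2. Preserve the catalytic cysteine of every E2, because the ubiquitin it carries stabilizes the interaction.
3. Remove the anchor from your twelfth candidate. Such fusions can distort organelles, so its present pattern is no evidence of binding.
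4. Image every fusion with and without Ash-TRIAD1 to identify baseline puncta or nuclear accumulation. Depolarization is Parkin's trigger, and you should not expect to need it here.
5. For each cell, divide the green intensity within foci by the total. Aim for over 100 cells per condition in each of three experiments.
6. Run Azami-Green by itself, and compare UBE2L3 with its binding-defective F63R variant. Specific foci should disappear in both negative controls.
7. Test hits biochemically. Confirm E2 loading, then measure ubiquitination with an activated, catalytically intact ligase across tenfold enzyme dilutions, since a recruited E2 may work poorly.

These images will identify E2s that can bind under overexpression. They cannot tell you whether TRIAD1 is switched on, because it also binds E2 in its autoinhibited state. That question needs a separate activity measurement.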